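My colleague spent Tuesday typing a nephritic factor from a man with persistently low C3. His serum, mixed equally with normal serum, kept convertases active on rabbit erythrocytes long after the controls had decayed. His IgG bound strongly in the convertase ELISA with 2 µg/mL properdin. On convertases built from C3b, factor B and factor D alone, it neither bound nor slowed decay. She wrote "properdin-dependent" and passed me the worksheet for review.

Her assignment is right. A positive ELISA well containing properdin can mislead when the antibody also binds without properdin and someone calls it independent on that basis. Some such antibodies stabilize the convertase in serum only after properdin is blocked. They remain detectable on the plate because 2 µg/mL is below the circulating concentration and removes only part of their binding. Recognizing them takes a functional comparison with and without properdin, backed by a binding titration.

This man's IgG does nothing to convertases that lack properdin, which is exactly where an inhibited antibody would work best. An independent antibody would have acted there too. His serum does stabilize the enzyme when properdin is available, so function and binding both point to dependence, and an extra blockade experiment or titration is unnecessary.

I would make the ordinary checks that the positive controls worked in each assay, that the C3b-only background was subtracted, and that lysis was compared with pooled normal serum from the same run. The report can then go out as written.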